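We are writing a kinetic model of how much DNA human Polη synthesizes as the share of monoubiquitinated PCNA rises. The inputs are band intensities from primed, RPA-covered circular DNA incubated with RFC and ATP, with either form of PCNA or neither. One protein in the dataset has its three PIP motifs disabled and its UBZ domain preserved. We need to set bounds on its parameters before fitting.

Let E be extension without clamp, f the fraction of primers carrying one, and a the relative activity on those primers. Approximately, observed extension is E(1 − f) + Efa, so the ratio to E is R = 1 − f(1 − a).

Fixing a = 1 assumes that loading leaves the substrate unchanged. However, the ring seems to hinder primer access, giving a < 1 for this protein. Ubiquitin cannot compensate, since the UBZ stimulates only alongside a PIP motif.

Therefore, allow R < 1 for both clamps. Support is only qualitative, so estimate magnitudes from your replicates.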